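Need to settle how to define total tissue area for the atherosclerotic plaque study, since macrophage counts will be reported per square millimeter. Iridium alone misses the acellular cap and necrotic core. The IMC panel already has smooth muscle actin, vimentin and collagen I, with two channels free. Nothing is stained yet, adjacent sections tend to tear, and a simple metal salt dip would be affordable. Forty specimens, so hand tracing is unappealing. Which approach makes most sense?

I'd build the mask from your existing panel and skip the dip for now. Collagen I covers the acellular cap, while actin, vimentin and iridium cover the cellular regions. The necrotic core may be dim in all four, but you can recover it as an enclosed space.

Scale each channel to its 99th percentile, sum them, blur by about 2 µm and threshold. Close small gaps and fill holes, then exclude the lumen and tears. Check each mask against a brightfield scan of the same slide taken before ablation, which avoids relying on adjacent sections.

Pilot this on three or four plaques, including the most necrotic and calcified, and compare with hand tracing. If cores are open to the edge or confused with tears, train a pixel classifier in ilastik or QuPath. If there is too little signal to train on, add a ruthenium tetroxide counterstain, about 0.0005% for three minutes after iridium. It leaves your two channels free, but is volatile and toxic, so use a fume hood. Avoid silver nitrate as the dip, since it can form flakes with the iridium intercalator that could be counted as nuclei. Decide before staining all forty.

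Fix the denominator beforehand too. I'd use intimal plaque area, including cholesterol clefts, which may need a quick manual boundary at the media. Report density with and without the core, since a large core lowers it even when the surrounding tissue is equally inflamed.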